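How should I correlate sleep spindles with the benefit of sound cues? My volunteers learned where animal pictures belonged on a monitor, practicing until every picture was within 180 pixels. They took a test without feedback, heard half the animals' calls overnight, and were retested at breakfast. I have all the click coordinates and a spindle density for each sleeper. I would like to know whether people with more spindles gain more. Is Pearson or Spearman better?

Most people would first calculate the overnight increase in distance from the target, compare it between cued and uncued pictures, and correlate that benefit with spindles. Either coefficient could then mislead you, because that score can miss much of the benefit.

A 180-pixel pass mark lets people settle on positions that are somewhat off. An animal call carries no corrective information, so it presumably strengthens the position they settled on. Suppose a picture starts 120 pixels from its target and moves 50 pixels at right angles to that offset. Its error becomes 130, so your subtraction sees just 10 pixels of change. A baseline covariate cannot recover the lost direction either.

Build the benefit score this way:

1. Remove probable evening guesses, such as errors more than two standard deviations above that sleeper's mean. Match the remaining cued and uncued pictures on evening error.
2. With evening click (x1, y1), morning click (x2, y2) and target (xs, ys), calculate drift = sqrt((x2 − x1)² + (y2 − y1)²) and error = sqrt((x2 − xs)² + (y2 − ys)²). Declare drift primary for stabilization and error secondary for accuracy.
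3. Before separating conditions, confirm that most sleepers have lower mean drift than mean error. If they don't, their evening offsets may be mostly noise, and you should use error.
4. Define each person's benefit as mean uncued drift minus mean cued drift. Test these values against zero, with positive values indicating stabilization.
5. Assess wild guessing by fitting a two-dimensional Gaussian around the reference point plus a uniform density of 1/screen area, pooling sleepers if trials are scarce. Call a click remembered when the Gaussian is more probable, and compare cued and uncued rates using each reference point in turn.

Now correlate the benefit with spindle density, using Spearman if you expect outliers, and report the error-based version too. The evidence that drift is more sensitive is still thin, so don't choose between scores by which correlates better.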